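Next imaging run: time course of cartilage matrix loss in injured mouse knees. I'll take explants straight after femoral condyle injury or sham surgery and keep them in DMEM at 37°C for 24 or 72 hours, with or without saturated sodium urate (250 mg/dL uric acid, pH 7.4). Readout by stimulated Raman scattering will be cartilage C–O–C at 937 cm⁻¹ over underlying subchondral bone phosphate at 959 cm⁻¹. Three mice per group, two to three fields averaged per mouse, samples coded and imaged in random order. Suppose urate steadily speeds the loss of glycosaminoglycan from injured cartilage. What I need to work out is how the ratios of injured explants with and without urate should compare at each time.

Injured explants with urate should have a lower 937/959 ratio than injured explants without it at both times, with a smaller gap at 24 hours and a larger one at 72 hours.

Glycosaminoglycan contributes to the 937 cm⁻¹ signal, so faster loss lowers the numerator, and the difference accumulates with time. The ratio could mislead if urate also changed the bone phosphate signal, but that would require substantial mineral loss or gain within three days. Subchondral apatite is a large, slowly changing pool, DMEM contains calcium and phosphate, and the urate is at pH 7.4, so there is no acid load to dissolve it. Cell-driven resorption in an explant should be slight over this period. Any direct effect of the injury on bone is shared by both injured groups. Phosphate is therefore a sound reference here.

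With three mice per group, the early gap may be hard to distinguish from scatter, so 72 hours should give the clearer separation.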